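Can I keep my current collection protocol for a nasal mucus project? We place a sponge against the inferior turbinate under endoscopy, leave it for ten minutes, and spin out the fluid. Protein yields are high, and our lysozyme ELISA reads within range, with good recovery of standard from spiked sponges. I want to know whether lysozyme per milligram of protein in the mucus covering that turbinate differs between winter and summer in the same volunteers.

Your target is the inferior turbinate, which is lined with respiratory mucosa that a sponge contacts directly. Sponges can mislead when the goal is Bowman's gland secretion, because olfactory mucosa lies in patches deep in the cleft and even careful placement probably picks up mostly respiratory mucus. That calls for a small head-down lavage. Here, respiratory mucus is exactly what you want, so keep your sponges. Use the same site and timing at both visits, divide lysozyme concentration by total protein concentration, and compare the seasons within each person.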